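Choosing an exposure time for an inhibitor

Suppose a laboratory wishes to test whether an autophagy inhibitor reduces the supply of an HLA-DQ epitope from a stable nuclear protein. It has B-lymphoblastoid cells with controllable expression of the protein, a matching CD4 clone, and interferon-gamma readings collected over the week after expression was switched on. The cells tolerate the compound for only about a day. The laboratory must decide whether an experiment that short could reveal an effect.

The decision depends on how fast established cells replenish the epitope. The existing curve cannot supply that rate, because it includes days spent accumulating protein, and it could make a feasible experiment look hopeless. Simply adding the drug to presenting cells is also inadequate, since old surface complexes can conceal a block in supply.

The solution is to remove the old epitopes and watch new ones arrive. Class II is often considered acid-resistant on the basis of brief washes, but a long, cold treatment can abolish its recognition without killing lymphoblastoid cells.

1. Take cells with steady presentation, wash them in PBS, and gently resuspend them in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
2. Neutralise with excess complete medium and wash several times.
3. Fix one aliquot at once. Reculture the remainder beside unstripped cells, sampling both through the first day and for several days afterwards.
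4. Fix every sample in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Living targets would continue recovering during the assay.
5. Begin with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma at 18 hours. Confirm by peptide titration that responses are below saturation.
6. Calculate (stripped − background)/(unstripped − background) at each time, with antigen-negative cells as background. Adjust the acid exposure if the first value is not near zero.
7. Check viability after stripping and reculture, and confirm that stripped cells pulsed with peptide stimulate the clone.

If recovery is clear within a day, repeat the procedure with inhibitor or vehicle during reculture, including the viability and peptide controls in both groups. If it is not, a negative drug result would say little.

The method rests on only a few epitopes and measures recognition rather than physical peptide removal, so validate it for each new epitope.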